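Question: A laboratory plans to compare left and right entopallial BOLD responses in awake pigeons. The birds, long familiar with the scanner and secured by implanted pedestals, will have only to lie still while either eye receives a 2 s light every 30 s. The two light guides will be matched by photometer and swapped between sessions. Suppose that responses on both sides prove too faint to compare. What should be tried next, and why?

Model answer: Unequal illumination is the standard concern in laterality work, but matching and swapping the guides takes care of it.

The weakness is that the subject gains nothing by noticing the stimulus. In familiar, uneventful surroundings, alertness ebbs, and unattended trials probably pull the mean toward zero. Here, well-habituated pigeons are liable to sleep through the lights. Both hemispheres would look unresponsive, to an unknown degree, and a real asymmetry could be missed. Rejecting drowsy trials might leave too few per eye.

The laboratory should make each light worth staying awake for. With ethical approval, it should withhold water overnight, offer about 0.2 ml for 1 s during every light, and restore water afterward. No task is needed. The receptacle should sit centrally at the beak tip, with identical sips for both eyes. This remedy comes from experience, and its gain is unmeasured.

Drinking barely displaces a pedestal-fixed head if the lower jaw is free. Jaw movements do activate the nucleus basalis, and rewarded cues recruit much more, so any asymmetry belongs to light plus water until probe trials separate them. The laboratory should keep the reward, record the jaw with a piezoelectric sensor, and compare only primary visual tissue, using entopallial regions located in a separate run.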